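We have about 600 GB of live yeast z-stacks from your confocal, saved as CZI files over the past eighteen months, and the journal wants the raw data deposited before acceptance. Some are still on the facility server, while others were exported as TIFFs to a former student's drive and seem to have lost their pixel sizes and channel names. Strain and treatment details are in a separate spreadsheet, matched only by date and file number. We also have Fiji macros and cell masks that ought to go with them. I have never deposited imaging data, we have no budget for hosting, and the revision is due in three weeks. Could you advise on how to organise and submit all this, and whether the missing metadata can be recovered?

I'd deposit it in EMBL-EBI's BioImage Archive, which is free, accepts CZI files and routinely takes datasets this size. Three weeks is workable, and much of the metadata should be recoverable. Register now, confirm with the editor that you need only the data behind the paper, and copy both the server files and the student's drive somewhere safe before changing anything.

Spend the first week matching TIFFs to their originals, and ask for the facility backups to be searched too. Wherever a CZI survives, deposit that, as it holds the pixel size, z-step, channels and acquisition time. For the rest, open the TIFFs in Fiji through Bio-Formats with the OME-XML display on, and look for accompanying XML files. If the metadata really has gone, use a CZI acquired with the same objective, zoom and frame size, and confirm the z-step and channel order from notebooks or the student. Mark those values as reconstructed and leave unknowns blank. Check for 8-bit or RGB conversion too, because lost intensity information can't be restored and should be declared.

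Next, make one table with a row per image, giving its path, strain, treatment, replicate, date, voxel size, channels and figure panel. A short script can join this to your spreadsheet by date and file number, but check duplicates and unmatched rows by hand. This becomes the archive's required file list, and its REMBI guidelines cover the study description. Keep the original filenames, with a folder per experiment containing raw images and masks, and link each mask to its source image in the table. Include the macros and a README giving the Fiji version and running order.

Start uploading by week two, using FTP or Aspera over a wired university connection. The transfer takes about 13 hours at 100 Mbit/s, but allow several days for retries and validation. You can keep the record private until publication while giving the editor the accession number and an access link. If time gets tight, tell the editor early and submit the figure data first.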